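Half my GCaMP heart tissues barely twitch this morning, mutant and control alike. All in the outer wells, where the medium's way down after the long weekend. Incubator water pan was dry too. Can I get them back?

Quite possibly, since they're still twitching. With both genotypes affected and only in the outer wells, evaporation has almost certainly left them in concentrated, salty medium. Tissues that stayed submerged often recover in one to three days, while any that dried in air probably won't.

Refill the pan with warm sterile water, then measure what's left in a few affected wells against the inner ones. If they've lost less than about a quarter, restore the volume with warm medium and do a full change an hour later. If they've lost more, add the missing volume in three or four steps over an hour or two, then do two half changes an hour apart, since a sudden drop in osmolality swells the cells. Feed the inner wells too. If you have an osmometer, save some old medium to compare with fresh.

Skip pacing and drugs for 48 hours, and take a short GCaMP and brightfield recording today and daily after that. Synchronous flashes with little movement are encouraging, because the cells are still excitable and coupled. Patchy signal or steady bright fluorescence in an opaque tissue suggests real damage. On day three, pace at 1 to 1.5 Hz and compare contraction with each tissue's own baseline. I'd drop any still below about 80% after a week, and discard any well that turns cloudy.

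Flag the survivors and keep them out of your main comparison, since mutant and control may recover differently. If the inner wells won't give you enough tissues, start replacements now. Before the next long weekend, top up the pan and keep tissues in the inner wells, with sterile PBS around the edge.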